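A mutant bacterium leaves clumps in a flow chamber, so it apparently still makes some biofilm. That reading can be wrong, because gentle flow leaves settled cells lying there to be stained. A stronger flush, chosen to spare true biofilm, clears them. Mere presence passes for membership until you apply a challenge that only members withstand.

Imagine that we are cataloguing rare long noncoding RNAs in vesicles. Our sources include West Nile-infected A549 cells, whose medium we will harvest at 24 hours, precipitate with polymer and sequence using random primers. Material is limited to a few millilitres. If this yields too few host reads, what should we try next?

Think of the pellet as the unflushed chamber. Virions have settled among the vesicles, and their genomes compete for reads. Deeper sequencing would buy more of both, while any virion-associated host transcripts would still enter our vesicle catalogue.

Our challenge must be thermal, since washing repellets both particles, whereas moderate heat breaks these virions and leaves vesicles. Put RNase A into clarified medium at 1 U/mL, omit detergent, and heat for an hour at 56°C. Without the enzyme, some viral RNA persists. Spin at 3,000 × g for 15 minutes, then precipitate the supernatant. Process every source this way, checking viral RT-PCR and several host RNAs, since some cargo loss remains possible.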